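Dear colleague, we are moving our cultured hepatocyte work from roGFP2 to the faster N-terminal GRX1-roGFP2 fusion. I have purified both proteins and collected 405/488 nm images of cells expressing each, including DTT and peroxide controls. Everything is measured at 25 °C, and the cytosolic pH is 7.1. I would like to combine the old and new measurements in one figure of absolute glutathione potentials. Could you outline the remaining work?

Your priority is a separate midpoint for each protein. Sharing one seems reasonable, given that GRX1 is a catalyst, but its attachment can change the sensor's own disulfide stability. That could create a false step of about 10 mV between your datasets.

First, equilibrate both proteins in parallel for 2–3 hours in a degassed reduced/oxidized DTT series at pH 7.0. Calculate the buffer potentials from a standard value of −323 mV.

Next, turn background-corrected ratios into OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], with k the oxidized-to-reduced intensity ratio at 488 nm. Determine k and the endpoints separately for solutions and cells.

Then fit each titration to E = E°′ + 12.85 ln[OxD/(1 − OxD)]. Expect roughly −278 mV for free roGFP2 and −290 mV for the fusion. That gap has had little independent confirmation, so replicate your curves, and keep any reproducible separation.

Finally, apply each fitted equation to the matching cells and subtract 5.9 mV for your pH. Flag cells outside 10–90% oxidation as unreliable, and give both midpoints and the pH in the legend.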